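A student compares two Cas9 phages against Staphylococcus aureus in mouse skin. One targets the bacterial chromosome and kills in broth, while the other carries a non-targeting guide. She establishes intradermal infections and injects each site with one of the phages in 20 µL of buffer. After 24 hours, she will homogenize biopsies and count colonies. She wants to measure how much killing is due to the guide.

**1. When can plain buffer make a working Cas9 phage look inactive in a skin experiment?**

This can happen when a small dose is left on the exposed, intact surface, where it dries in around 15 minutes. Bacteria need hours to produce the nuclease and die from it, and drying probably suppresses that production. A hydrogel is used there to hold moisture.

**2. Does this student need a different vehicle?**

She does not. Both the bacteria and the phage are inside the dermis, where tissue fluid keeps them hydrated throughout the experiment. There is no surface film to evaporate, so she should inject in buffer as planned, matching the volume, particle number and timing between groups.

**3. How should she calculate and interpret the result?**

She should convert each biopsy's colony-forming units to log₁₀, average within groups, and subtract the targeting mean from the non-targeting mean. A difference of one represents a tenfold reduction attributable to the guide. If the difference is near zero, she should report no detectable killing under these conditions. Drying would not explain it.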